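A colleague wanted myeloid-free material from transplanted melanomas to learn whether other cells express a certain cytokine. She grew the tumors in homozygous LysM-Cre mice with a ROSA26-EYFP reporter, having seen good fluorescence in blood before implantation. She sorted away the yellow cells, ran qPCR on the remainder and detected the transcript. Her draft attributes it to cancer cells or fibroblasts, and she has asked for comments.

The attribution is premature, because the remainder may be full of myeloid cells. Blood drawn before implantation cannot establish labeling within a tumor, and homozygosity is no guarantee. In mammary tumors, it is sensible to allow for roughly 80% of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells appearing negative. Those figures cannot be assumed for melanoma, and not every group sees such a drop, so she needs to measure it.

I would ask her to stain fresh tumors of the same age, identify each myeloid population by surface markers, and only then determine its EYFP-positive percentage. A tumor-bearing animal without Cre should set the cutoff. She should also take blood and lungs from the reporter mice. Better labeling of lung neutrophils and near-total labeling of alveolar macrophages would show that a low tumor value does not mean a faulty strain.

Most importantly, she should repeat the qPCR on populations separated with antibodies, including CD45-negative cells and EYFP-negative CD11b+ cells. That will show whether unlabeled myeloid cells supplied the transcript.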